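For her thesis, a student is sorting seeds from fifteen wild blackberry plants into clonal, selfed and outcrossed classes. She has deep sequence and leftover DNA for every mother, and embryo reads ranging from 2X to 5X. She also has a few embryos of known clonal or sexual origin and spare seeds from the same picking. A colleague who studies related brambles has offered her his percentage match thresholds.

Question 1: What does she need before using his thresholds?

She needs to see how each mother's own DNA scores when handled like an embryo. Some genotypes produce enough false mismatches to make clones and selfed offspring look outcrossed, and sharing ploidy, coverage and kit with his plants does not exclude this. She should prepare one to three new libraries per mother and sequence them at embryo depth with her known controls. Subsampling the deep reads would miss differences between libraries. Any family that fails wholesale stays unclassified until its replicates exist.

Question 2: How does she turn the reads into cutoffs?

She keeps confident biallelic SNPs backed by at least 10–12 reads and thins them to one per kilobase. For each sample, she calculates percentage match at maternal homozygous sites and at heterozygous sites, requiring 50 or more of each.

Crucially, she plots the replicates by mother before combining them. Mothers that agree can share cutoffs, while a low group needs a separate model. She fits fifth-percentile quantile regressions to the replicates and known clones, testing coverage and control type as predictors. For groups lacking known clones, she lowers the heterozygous cutoff by the fifth percentile of ordinary replicates minus that of known clones.

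Question 3: How should she interpret and check the calls?

An embryo passing both cutoffs is probably clonal, although a selfed unreduced egg could pass too. Failing only the heterozygous cutoff points to selfing, and failing both points to outcrossing. Failing only the homozygous cutoff suggests an outcrossed unreduced egg or a genetically similar father.

About one clone in twenty will miss each cutoff by design. Separate cutoffs rest on few replicates and may still overlook clones, so she should check odd families and borderline calls against flow cytometric embryo-to-endosperm ratios from her spare seeds.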